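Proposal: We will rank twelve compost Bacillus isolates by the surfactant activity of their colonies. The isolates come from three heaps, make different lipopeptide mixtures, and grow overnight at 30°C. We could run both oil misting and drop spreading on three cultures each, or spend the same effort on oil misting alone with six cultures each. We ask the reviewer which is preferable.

Review: Halos would compare unlike molecules by the distance they cover. When a score responds to a second property, samples rich in that property win undeserved credit. An MRI index of water movement along brain vessels, for instance, also rises wherever nerve fibres cross in the same direction. Here the second property is mobility, so you might discard an active isolate whose lipopeptides barely move.

Take the first design, since replication cannot remove bias. Halos can misrank staphylococci, apparently because poorly soluble surfactants stay near the colony. In Bacillus this is only a suspicion, so test it. Vortex each unsprayed colony in 500 µL of water, put 20 µL on Parafilm, and measure its diameter after one minute against water and 1% SDS. Report the two rankings separately.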